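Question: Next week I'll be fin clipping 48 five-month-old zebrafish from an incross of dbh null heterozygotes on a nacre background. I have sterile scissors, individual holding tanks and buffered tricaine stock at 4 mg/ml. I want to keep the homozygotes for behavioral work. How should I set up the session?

Best answer: You have to choose a dose before you know which animal is which. In any such mixture, a dose that suits the majority can kill a sensitive minority, and a few good recoveries at the start prove little.

Your minority is the dozen or so homozygotes you want to keep. Adults of that genotype often die after the customary 0.16 mg/ml of tricaine, but survive 0.08 mg/ml. This is unexplained, and rests on one laboratory's experience.

Use the lower dose from fish one, adding 4 ml of stock to 196 ml of system water. Anesthetize them singly, expect a longer wait, and clip when the fish has lost balance and ignores a gentle tail pinch while still breathing regularly. If one stays responsive, let it recover unclipped and consult your vet instead of adding stock. Move clipped fish straight to fresh water, watch until they swim normally, and recheck that evening and the next morning.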